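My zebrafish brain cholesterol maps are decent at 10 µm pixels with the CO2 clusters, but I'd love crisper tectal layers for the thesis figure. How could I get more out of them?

I'd tighten the beam first, since smaller pixels only help if the spot shrinks too.

1. Use a smaller aperture and your highest beam energy, then refocus on a grid at sample height.
2. Image just the tectum at 3 to 5 µm pixels. Halving the pixel width quarters the signal at equal dose per area, so sum several aligned scans of m/z 369.35.
3. Cut 10 µm sections perpendicular to the layers, as oblique cuts blend them.
4. Run promptly, ideally frozen hydrated, because cholesterol migrates in vacuum at room temperature.

If the grid looks sharp but the layers don't, work on the preparation. If the beam is limiting, try Bi3 or C60 at 1 to 2 µm, if available. On dried brain, C60 can also give more 369 per pass despite fragmenting more. Its grey matter signal varies between setups, so compare on a spare section, and try water clusters if those layers are faint. Staining with DAPI afterwards helps you label the layers.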